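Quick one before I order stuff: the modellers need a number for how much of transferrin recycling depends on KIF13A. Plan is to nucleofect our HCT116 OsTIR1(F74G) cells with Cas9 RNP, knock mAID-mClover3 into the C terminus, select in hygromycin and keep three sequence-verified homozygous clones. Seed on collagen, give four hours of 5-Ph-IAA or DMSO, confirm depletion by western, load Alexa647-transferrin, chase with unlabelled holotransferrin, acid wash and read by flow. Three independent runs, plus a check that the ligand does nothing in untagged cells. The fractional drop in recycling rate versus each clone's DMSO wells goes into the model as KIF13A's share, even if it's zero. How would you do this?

Think about what one of these cells has been through before we add any ligand. From the day of editing, every KIF13A molecule made from the tagged ends carries a bulky addition on its tail, the side of the motor involved in cargo handling and regulation. The tag might impair function or lower abundance. The F74G system greatly reduces ligand-independent degradation, although it cannot guarantee a normal protein. The cell then spends weeks in selection and cloning, long enough to shift traffic onto other recycling routes.

If that happens, our DMSO cells are already partly deficient. We add ligand, the western shows excellent depletion, and recycling hardly changes because we removed a motor that was doing little. Sequencing would not reveal this, and all three clones could agree because they share the tag. Showing that ligand does nothing in untagged cells answers a different question. This matters especially because a zero will go straight into the model.

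The four-hour treatment worries me less. It allows receptors to redistribute, but leaves little time for extensive adaptation. Substantial motor recovery during a short load and chase is unlikely because it requires new synthesis. Altered uptake should not masquerade as altered recycling when we fit the fraction of loaded signal remaining, while unlabelled holotransferrin limits recapture and the acid wash removes surface signal. Alexa647 is also well separated from mClover3.

I would order the reagents and add one precaution: require each clone in DMSO to match the untagged parent in KIF13A abundance, transferrin recycling rate and, since compensation could conceal a defect, KIF13A localization to endosomal tubules. Those parental cells are already in your design. If the clones pass, I would be reasonably confident using the drop as net dependence on KIF13A. If they fail, the number risks being a substantial underestimate and should stay out of the model.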